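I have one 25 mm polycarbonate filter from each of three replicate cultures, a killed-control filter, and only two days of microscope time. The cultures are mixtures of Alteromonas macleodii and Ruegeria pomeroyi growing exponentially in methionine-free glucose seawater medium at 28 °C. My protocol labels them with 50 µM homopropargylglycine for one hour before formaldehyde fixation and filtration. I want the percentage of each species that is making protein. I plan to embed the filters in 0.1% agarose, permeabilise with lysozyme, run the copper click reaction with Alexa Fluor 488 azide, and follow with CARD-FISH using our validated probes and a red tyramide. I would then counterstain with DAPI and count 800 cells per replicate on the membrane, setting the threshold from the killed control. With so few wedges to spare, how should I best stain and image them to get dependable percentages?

Your labelled protein is already fixed inside the cells, so what matters now is whether the cells and their signals survive the remaining steps. Cells can wash off the membrane, and unequal loss could skew the counts, but embedding before lysozyme is the usual protection against that. Since you want the active fraction within each species, losing more of one species matters little unless loss also depends on activity.

The click reaction attaches Alexa Fluor 488 covalently, so hybridisation washes should not remove it, and the very dilute peroxide used for tyramide deposition should do little harm. Copper and ascorbate can damage ribosomal RNA, but exponentially growing cells have abundant ribosomes and CARD amplifies the signal considerably. Doing the click first also keeps the probe's peroxidase away from copper. I see no good reason to reverse your order.

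Free homopropargylglycine should wash away, while dye that sticks to the agarose, membrane or cells will also appear on the killed control, provided it gets identical treatment. Red tyramide is well separated from the green label. Both species can make their own methionine, which competes with the analogue, but an hour at 50 µM in methionine-free medium should label growing cells well. I would expect high percentages, so a nearly all-green field need not mean that something has failed.

The practical constraint is that one red tyramide identifies only one species at a time. Use one wedge per probe from each filter, including the killed control. That makes eight wedges and leaves most of each filter in reserve. Divide your 800 cells into about 400 probe-positive cells per species, choosing them by red and DAPI before looking at green. That gives a counting uncertainty of about five percentage points at worst, and less if nearly all are labelled. Keep the green exposure fixed throughout, so that each species' killed-control threshold carries over.

I am fairly confident this will give dependable percentages within your two days. Go ahead with the staining order you have, and image directly on the membrane.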